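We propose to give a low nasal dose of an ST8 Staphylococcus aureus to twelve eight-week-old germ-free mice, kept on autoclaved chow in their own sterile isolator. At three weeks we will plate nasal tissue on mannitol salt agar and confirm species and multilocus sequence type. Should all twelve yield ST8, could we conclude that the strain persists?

Review. Identity here rests on a marker that other populations could share, and any that do will swell the count. Stool DNA surveys overcall a bile acid pathway in this way, probably because bacteria without it have similar genes. In ordinary purchased mice, resident S. aureus can be ST8 too, and can give positive cultures where inoculation failed, so those animals need baseline screening and finer typing.

That error requires a resident, however, and germ-free mice have none. The inoculum is the only S. aureus entering this isolator. Plate, confirm and count as proposed, and read twelve positives as three-week persistence of your strain in previously germ-free hosts.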